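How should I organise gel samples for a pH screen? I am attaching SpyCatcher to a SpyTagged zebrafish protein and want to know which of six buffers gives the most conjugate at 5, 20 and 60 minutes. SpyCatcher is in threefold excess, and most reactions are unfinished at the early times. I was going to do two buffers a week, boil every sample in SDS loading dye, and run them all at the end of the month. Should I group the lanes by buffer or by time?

Either layout works, but change when you run the gels. SpyCatcher can apparently keep coupling after being boiled in SDS, possibly by refolding. Your first buffers would get weeks of extra opportunity and could look better for that reason alone. Boiling again will not break the bond.

Get the gel ready first. Start the 60-minute reactions, start the 20-minute ones forty minutes later, and start the 5-minute ones fifteen minutes after that. When they finish together, add SDS buffer, heat at 95 °C for five minutes, and run immediately. Put the same equally loaded unreacted reference on each gel, and calculate coupling as one minus the ratio of the sample's unshifted band to the reference band.

If you really must store samples, try adding a large excess of free SpyTag peptide before denaturation and freezing at −80 °C. That precaution is unproven, and evidence for the problem itself is limited, so test your procedure. An incomplete reaction should read the same fresh and after your longest storage, including thawing. Partners denatured separately and then stored together should give negligible conjugate.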